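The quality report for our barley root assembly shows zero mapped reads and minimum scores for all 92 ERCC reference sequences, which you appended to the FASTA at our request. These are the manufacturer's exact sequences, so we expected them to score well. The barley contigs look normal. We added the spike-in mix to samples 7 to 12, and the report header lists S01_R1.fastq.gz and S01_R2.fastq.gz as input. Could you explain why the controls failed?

The report was run on sample 1, going by its header, and you added the spike-in only to samples 7 to 12. There were therefore no ERCC reads to map, and zero is the correct result. The scores measure how well the supplied reads support each sequence, so even an exact reference gets the minimum without reads. Nothing here suggests that your controls failed.

To test them properly:

1. Rerun the report against the same FASTA using a spiked library, such as S07_R1.fastq.gz and S07_R2.fastq.gz if the naming follows that pattern. For an overall assembly assessment, use pooled reads from all the samples that went into it.
2. Quantify all twelve libraries separately, for example with Salmon. Samples 1 to 6 should have essentially no ERCC reads and samples 7 to 12 should have plenty, which also checks for label swaps between those groups.
3. For each spiked sample, plot log TPM against log known concentration, using the table for the mix you added (Mix 1 or Mix 2). Expect a slope near one and a correlation above about 0.9 among well detected controls.

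Some controls will still score poorly or have no reads. The mix spans about a millionfold concentration range, so the rarest fall below detection at ordinary depths.

If sample 7 also gives zero, map its raw reads to the ERCC sequences alone. Hits there point to the combined index or an upstream filter, so rebuild the index and check the preprocessing. If there are none, check the sample identities and the spike-in dilution records.

Avoid filtering barley contigs on the current report, since genes expressed mainly in other samples will also look unsupported. And because only half the samples were spiked, normalise any comparison across all twelve on the barley genes, with the ERCC rows removed.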